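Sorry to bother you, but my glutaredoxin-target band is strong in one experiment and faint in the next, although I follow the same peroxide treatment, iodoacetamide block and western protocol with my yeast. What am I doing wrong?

The likeliest problem is the quench. Iodoacetamide enters yeast and blocks thiols fairly slowly, while glutathione can resolve a glutaredoxin mixed disulfide in seconds. Small differences in harvesting and lysis can therefore change the band even when you follow the protocol faithfully.

If you aren't already acid-quenching, add cold TCA directly to the culture to 20% before spinning. Bead-beat in TCA, wash the pellet with cold acetone and dissolve it in 100 mM Tris pH 8, 2% SDS, 1 mM EDTA and 50 mM freshly made iodoacetamide. Leave it for 30 minutes in the dark at room temperature. Check the pH, because leftover TCA stalls alkylation. Fresh 50 mM NEM at pH 7 is a faster alternative.

The other causes worth checking, in order, are these:

- The effective peroxide dose may vary. Yeast consume it quickly, so treat at the same density (around OD600 0.5) after the same growth history. Dilute peroxide freshly and check the stock at 240 nm, using an extinction coefficient of 43.6 per molar per centimetre.

- You may be sampling on the edge of a brief peak. Try 0, 0.5, 1, 2, 5 and 15 minutes, with tubes of TCA ready.

- The gel or blot may be responsible. Keep reduced samples several lanes away because reductant diffuses, check transfer with Ponceau and measure the adduct relative to total target signal in each lane.

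To tell these apart, treat three independent cultures and split each between your usual method and the TCA method, then run everything on one gel. If only the TCA samples agree, it was the quench. If both sets rise and fall together, look at dose and timing. If all agree, suspect day-to-day differences in reagents or blotting.

Should the band remain faint, and your glutaredoxin has a second active-site cysteine, changing that residue to serine often stabilises the adduct.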